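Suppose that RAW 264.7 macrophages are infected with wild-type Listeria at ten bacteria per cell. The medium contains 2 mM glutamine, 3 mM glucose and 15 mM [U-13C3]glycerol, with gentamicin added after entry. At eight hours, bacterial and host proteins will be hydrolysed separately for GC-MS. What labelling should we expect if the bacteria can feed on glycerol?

Begin by following the tracer's route. It must pass through one cell to reach another, and the first cell is also being offered its preferred fuel. A cell supplied with a favourite nutrient may take up little of an alternative, and anything living inside it is then cut off from that alternative too.

Here the macrophage stands between the glycerol and the bacteria, and the favourite is glucose. We should therefore suspect that there will be little or no labelling, which could be misread as an inability of Listeria to use glycerol. In the similar line J774A.1, just 2.5 mM glucose can abolish labelling of both host and bacterial amino acids while the cultures stay healthy. Inhibited uptake is the probable reason, though it is unproven and the evidence is confined to that line.

To settle the matter for RAW 264.7, pilot the tracer with and without glucose. Grow all the cells in ordinary medium. At infection, wash one set into glucose-free RPMI with 20 mM labelled glycerol and 2 mM glutamine, keeping its gentamicin medium glucose-free too. Harvest both sets at about six hours, since prolonged withdrawal can harm macrophages, and compare viability and bacterial counts. If label appears only without glucose, use that brief withdrawal for the full experiment.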